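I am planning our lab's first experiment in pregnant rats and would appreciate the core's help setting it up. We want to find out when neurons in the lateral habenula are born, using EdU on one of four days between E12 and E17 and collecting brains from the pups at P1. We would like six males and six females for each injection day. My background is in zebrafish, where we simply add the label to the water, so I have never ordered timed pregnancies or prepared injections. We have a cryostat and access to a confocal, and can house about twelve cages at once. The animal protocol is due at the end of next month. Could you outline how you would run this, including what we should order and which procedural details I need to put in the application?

I would give each dam one intraperitoneal injection on E13, E14, E15 or E16, which should cover most lateral habenula neurogenesis. If finding the onset and end matters more, use E12, E14, E15 and E17.

1. Use three litters per day, taking two males and two females from each, because the litter is your experimental unit. Request sixteen dams, including four spares, and about 200 pups, counting surplus littermates.

2. Order timed-pregnant Sprague Dawleys in two cohorts of eight to fit your cages, with every injection day in both. Have them arrive by E7, and confirm whether the vendor calls the plug day E0 or E1.

3. Buy 500 mg of EdU, a click detection kit, sterile saline, 0.22 µm filters, syringes, 25 gauge needles, paraformaldehyde, sucrose, OCT, adhesive slides and DAPI.

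4. Dissolve EdU at 5 mg/mL in warm saline, filter it, and give 25 mg/kg (1.5 mL for a 300 g dam) at a consistent hour. Avoid borrowing the 50 mg/kg common in BrdU protocols, since EdU is more toxic and doses above about 25 mg/kg can reduce litter size. Arrange injection training with your veterinary staff.

5. Check for births twice daily from E20, calling birth P0. At P1, sex pups by anogenital distance and keep tail tissue for Sry PCR confirmation.

6. Fix brains overnight in 4% paraformaldehyde, sink them in 30% sucrose, and cut 20 µm coronal sections. Immersion is adequate at P1, although perfusion reduces blood background.

7. Count strongly labeled nuclei at matched levels, since further divisions dilute the label. Identify neurons with HuC/D, as NeuN can be weak this early.

In the application, specify dose, route, volume, restraint, monitoring, humane endpoints including difficult labor, single housing, justification of numbers, and the fate of dams and surplus pups. Describe pup euthanasia explicitly, typically decapitation, because neonates resist CO2. Declare EdU as non-pharmaceutical grade and hazardous, with bedding disposal arrangements.

Request a range of 10 to 25 mg/kg across E12 to E17, plus two pilot dams and their litters, so you can check labeling and adjust without an amendment. If signal is weak, improve detection first. If litters run well below the vendor's average and labeling is strong, move toward 10 mg/kg before ordering more dams.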